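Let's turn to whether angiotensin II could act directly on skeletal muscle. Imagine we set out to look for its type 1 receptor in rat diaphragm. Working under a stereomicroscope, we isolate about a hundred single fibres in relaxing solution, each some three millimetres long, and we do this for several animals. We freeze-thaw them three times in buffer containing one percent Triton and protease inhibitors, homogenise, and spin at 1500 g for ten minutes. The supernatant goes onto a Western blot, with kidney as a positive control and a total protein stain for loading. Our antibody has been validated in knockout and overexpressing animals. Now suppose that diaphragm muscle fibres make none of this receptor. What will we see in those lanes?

We would expect a band in the kidney lane and none at that position in the fibre lanes, since our antibody is specific and the fibres have no receptor to offer it.

But a dissected fibre is never perfectly clean. Satellite cells sit beneath its basal lamina, scraps of capillary can cling to it, and both can carry the receptor. Could they give us a band? We can make a rough estimate. A fibre 50 micrometres wide and three millimetres long has a volume of about six million cubic micrometres. Ten or twenty satellite cells, at a couple of hundred cubic micrometres each, add less than a thousandth of that. Capillary walls make up only around a percent of intact muscle, and we leave much of that behind, along with the arterioles whose smooth muscle is the richest vascular source. Spinning out the myofibrils enriches what remains only a few times.

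We are therefore loading perhaps tens of micrograms of protein, of which only a fraction of a microgram comes from other cells, and the receptor is a scarce protein even in those. To give a convincing band, they would need to be far richer in it than kidney tissue, and we have no reason to expect that.

So our first expectation holds. At an ordinary exposure, we will see the kidney band, plenty of total protein in the fibre lanes, and essentially no receptor band there.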